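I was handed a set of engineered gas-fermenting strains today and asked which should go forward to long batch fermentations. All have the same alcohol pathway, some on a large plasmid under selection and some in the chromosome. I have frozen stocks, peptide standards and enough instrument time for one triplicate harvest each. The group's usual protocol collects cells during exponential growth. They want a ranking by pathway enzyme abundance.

A quick exponential ranking could favor a strain whose expression is about to fade. Antibiotic does not guarantee that a plasmid keeps supplying enzyme, and early equals can be far apart once growth ends. I am tempted to avoid late changes as noise, but they may be the difference I was asked to find.

So I need pilot curves of density, pH and product first. I will place my one harvest where each strain reaches its plateau, before density falls, with gas still available. Antibiotic exposure and pH regime need to match.

I will quantify the enzymes in nanograms per microgram of soluble protein and sum them by operon and overall. Low values will prompt a check for plasmid loss or deletions. I cannot call them fading unless I also get an early exponential sample and find that late divided by early is clearly under one.

Support for this timing is limited, especially for ranking one plasmid against another. I will collect final titers too, and trust those if the rankings differ.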